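A test that partial achievers can pass will count too many successes. My reading today gave a bacterial example. Pseudomonas colonies are scored as cooperators if they clear milk agar, which mainly takes one secreted protease. Some clear it normally yet depend on neighbours for a second enzyme needed for growth. The plate cannot tell them from full contributors.

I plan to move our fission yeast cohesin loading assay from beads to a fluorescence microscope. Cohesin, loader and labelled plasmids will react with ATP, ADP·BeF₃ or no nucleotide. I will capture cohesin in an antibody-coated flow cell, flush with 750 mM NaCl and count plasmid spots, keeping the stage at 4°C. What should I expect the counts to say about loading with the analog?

A spot is my version of a cleared patch of milk. It requires only that a plasmid be trapped, while ring entry is the additional accomplishment, like making the second enzyme. Counting molecules individually won't reveal which have achieved it.

On beads, cohesin denied hydrolysis forms an intermediate with its loader that already surrounds DNA. It survives cold salt, and linearization empties it just as it empties a loaded ring. I therefore suspect that the analog will give plenty of spots, falsely suggesting loading without hydrolysis.

The bacteria can't tell me the remedy, which comes from the bead assay: 60 minutes in high salt at 32°C removes the intermediate and leaves ATP-loaded cohesin. I'll try that in nucleotide-free 750 mM NaCl, beside a chamber kept cold. Since the format is new, I'll follow a time course, using fresh fields to limit bleaching. Analog counts should approach the no-nucleotide level while ATP counts largely hold, and I'll score loading from the survivors.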